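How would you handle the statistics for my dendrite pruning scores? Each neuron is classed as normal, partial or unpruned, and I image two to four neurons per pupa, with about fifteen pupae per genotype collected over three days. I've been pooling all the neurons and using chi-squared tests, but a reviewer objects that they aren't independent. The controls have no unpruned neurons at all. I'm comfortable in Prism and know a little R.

The reviewer is right, because neurons from one pupa share its age, handling and background. I'd use an ordinal mixed model, which accounts for that clustering and keeps the order of your categories. You shouldn't need new data, provided you recorded which pupa each neuron came from.

1. Make a spreadsheet with one row per neuron and columns for genotype, day, pupa and score. Give every pupa a unique ID across the whole experiment.

2. In R, make genotype, day and pupa factors, with the control as the reference genotype, and set the score order with `d$score <- ordered(d$score, levels = c("normal", "partial", "unpruned"))`.

3. Load the ordinal package and run `fit <- clmm(score ~ genotype + day + (1 | pupa), data = d)`. Day is a fixed effect because three levels are too few to estimate a variance well.

4. Fit the same model without genotype and compare the two using `anova()`. For several genotypes, use emmeans for your planned comparisons with Holm correction. Report odds ratios with 95% confidence intervals.

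Having no unpruned controls is fine as long as some are partial and the scores overlap between genotypes, since the model assumes one genotype effect across both category boundaries. If every control is normal, expect huge estimates and standard errors, which you shouldn't report.

In that case, or if you'd rather stay in Prism, calculate the fraction of defective neurons (partial plus unpruned) for each pupa. Compare these using Mann-Whitney, or Kruskal-Wallis with Dunn's test for several genotypes, with n being about fifteen. This loses the severity distinction and ignores day, so check that the effect looks similar on all three days, but it fully answers the independence objection.

Keep your stacked bars for display, add a plot with one dot per pupa colored by day, and give both neuron and pupa counts in the legend. Choose your main analysis before comparing p-values.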